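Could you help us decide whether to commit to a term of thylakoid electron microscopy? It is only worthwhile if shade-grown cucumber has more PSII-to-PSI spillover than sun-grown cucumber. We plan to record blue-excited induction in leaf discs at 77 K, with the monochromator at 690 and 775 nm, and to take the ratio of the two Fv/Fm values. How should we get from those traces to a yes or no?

The plain ratio would count direct PSII emission as spillover, and you could spend a term pursuing a difference in that emission. Detecting at 775 nm won't protect you. In State 1 cucumber leaves, Fv/Fm falls until about 750 nm and then rises, taking apparent spillover with it. A long PSII tail might be responsible, or PSI's own Fv/Fm might vary with wavelength.

1. Give both groups at least 30 minutes of 720 nm light at 10 μmol m⁻² s⁻¹ before freezing. This sets State 1, which gives higher apparent spillover than State 2.

2. In both, record the Fm spectrum and measure R = Fv/Fm at 690 nm and in 10 nm steps from 730 to 780 nm. Try the minimum as your PSI channel. If R is higher at 775 nm, report both.

3. Compute S = [R(λ)/R690 − γ]/(1 − γ), where γ is the direct PSII share of Fm. This treats 690 nm as pure PSII and intrinsic PSI fluorescence as constant. Show S for γ from 0 to 0.20, a working range for 760 nm that your channels could exceed.

4. Estimate each group's γ by least squares over 730–780 nm. Fit a, b and RI (PSI's Fv/Fm) using γ(λ) = (a + bλ)/Fm(λ) and R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI. Repeat by scaling a quadratic fitted to an isolated-PSII spectrum. Avoid averaged templates with a vibronic shoulder, which give impossible values.

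5. Confirm that the fit reproduces the trough, RI is below every measured R, and γ falls between zero and R(λ)/R690. Passing shows only consistency, since the model presupposes a tail and wavelength-independent Fv/Fm for each photosystem.

6. Most importantly, vary γ separately for sun and shade leaves, because a shared value never alters their order.

Book the microscope if shade leaves still come out higher. Otherwise, treat the difference as unresolved and hold off.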